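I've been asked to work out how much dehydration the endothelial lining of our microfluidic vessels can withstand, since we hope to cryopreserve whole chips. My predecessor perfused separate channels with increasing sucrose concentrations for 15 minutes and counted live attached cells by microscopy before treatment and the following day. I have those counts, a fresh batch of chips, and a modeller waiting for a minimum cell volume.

I should perfuse paired channels with sucrose and NaCl at matching osmolalities, then report a limit that holds for both. Moving to chips doesn't make sugar a pure test of volume. It can hurt attached endothelium more than salt does, so the old counts might make the lining seem too fragile. Switching entirely to salt could make sugar solutions seem too safe.

I'll use one buffer containing calcium and magnesium, cover 500 to 4000 mOsm/kg, and check by osmometry, since sucrose becomes markedly nonideal. Exposure and recovery times stay the same. Yield will be the final-to-initial live count ratio divided by that of identically perfused isotonic channels.

Overlapping curves would point toward shrinkage. If they separate, I'll recheck the solutions and look for bare patches, though stripping by viscous fluid is only a possible explanation. Evidence for the gap is limited and mixed, so my channels must establish its direction.

The modeller gets isotonic osmolality divided by a value safely below the earlier decline. That is the minimum osmotically active fraction, pending a complete cryoprotectant run.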